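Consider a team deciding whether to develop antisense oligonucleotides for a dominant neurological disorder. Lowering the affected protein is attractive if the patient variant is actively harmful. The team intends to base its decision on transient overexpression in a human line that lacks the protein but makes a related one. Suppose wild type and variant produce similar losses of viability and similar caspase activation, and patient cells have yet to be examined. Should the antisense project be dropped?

When the wild-type control is toxic, equal killing cannot show that a variant is benign. In HeLa cells, which have almost no JIP3, overexpressed wild-type and R578C JIP3 both cause apoptosis. Yet knocking down the paralog JIP4 relieves only the wild-type toxicity. Excess combined activity of the paralogs may explain this, or the variant may simply have more of the same toxic activity. For another protein, such masking is a risk to test before abandoning a treatment strategy.

Begin by blotting the host for paralogs. If one is present, test empty vector, wild type and variant under both control and paralog siRNA. To adapt the HeLa procedure, seed at 70% confluence and deliver 7.5 nM siRNA with RNAiMAX the following day. Add 1 µg/mL plasmid with Lipofectamine 2000 after 24 hours, leave it overnight and allow 24 hours of recovery. Express viability and caspase-3/7 activity relative to vector given the same siRNA. Verify knockdown and matched construct levels by blot, since unequal expression could imitate a selective rescue.

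Try two lower plasmid doses as well. A dose that separates the constructs at matched expression can be used, though this is not known to work as well as knockdown.

If knockdown spares only the wild-type cells, confirm with a second siRNA and retain it in the assay. That result supports a toxic gain of function. If both constructs respond alike, or knockdown sickens the vector cells, leave the variant unclassified and use inducible or endogenous expression.

Finally, test the treatment's premise at natural protein levels. Compare patient-derived cells with corrected controls, and ask whether lowering the protein with antisense oligonucleotides rescues any defect. The team should keep the project open for now, and advance it if the patient cells differ from their controls and are rescued.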